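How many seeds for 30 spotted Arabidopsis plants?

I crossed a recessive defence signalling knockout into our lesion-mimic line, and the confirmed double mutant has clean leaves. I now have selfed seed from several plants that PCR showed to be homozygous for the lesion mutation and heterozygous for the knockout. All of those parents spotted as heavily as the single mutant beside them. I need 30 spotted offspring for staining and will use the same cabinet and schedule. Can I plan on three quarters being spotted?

Your heterozygous parents developed full lesions, and that settles it: plan on three quarters.

The calculation goes wrong when a normally recessive allele suppresses lesions in a single copy, as sid2 does in atips1. The heterozygotes then stay clean, and only a quarter of the selfed family develops spots. This is why dominance has to be established for the particular trait and background. You have already done so, because your parents had the relevant genotype and spotted under the conditions you intend to use.

Offspring with zero or one knockout allele should therefore be spotted, giving p = 1/4 + 1/2 = 0.75. Forty plants would supply 30 on average, but would often leave you short. For about 97.5% confidence, choose N so that Np − 2√(Np(1−p)) is at least 30. With 48 plants, that is 36 − 6 = 30. Divide by your germination rate, which means sowing 54 seeds if nine in ten come up. Include your usual single-mutant controls and go ahead.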